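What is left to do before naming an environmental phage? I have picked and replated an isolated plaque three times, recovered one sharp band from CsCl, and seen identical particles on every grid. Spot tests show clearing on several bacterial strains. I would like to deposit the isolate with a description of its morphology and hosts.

You still need to count the genomes in it. A gradient sorts by density and a micrograph shows shape, so neither distinguishes different phages built alike. Replating works only if they separate independently, and two phages can turn up together again in a single plaque. Evidence for this is sparse and gives no failure rate, but you can check your own stock.

Send DNA from nuclease-treated particles of the assayed batch for deep sequencing. Assemble the whole cleaned read set de novo. Above all, examine every viral contig, since keeping only the top one could discard a second phage. Check leftover reads too.

If one genome explains virtually all viral reads, go ahead and name it. If there are several, make a specific PCR for each, perhaps in the large terminase gene, and test several fresh plaque lysates. Resequence any that give a single marker, and test uninfected cells for a resident prophage. Report markers that remain together as co-occurring phages.

Meanwhile, your host list belongs to the stock, because it could combine the hosts of different members.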